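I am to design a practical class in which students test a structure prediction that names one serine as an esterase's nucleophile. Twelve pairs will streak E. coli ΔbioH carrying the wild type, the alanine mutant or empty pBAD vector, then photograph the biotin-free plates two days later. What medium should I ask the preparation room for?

The exercise treats a small disabling change as an off switch. Such changes often just turn things down, and a sensitive enough response carries on with what is left. Speech software set to erase the natural variation in the vowels speakers hear themselves say can leave much of it, probably through tracking errors. Their unchanged corrections then prove nothing about whether they rely on hearing.

My listener is a cell satisfied by a few hundred biotin molecules. If I fill it with crippled esterase, it may well grow, and the class will reject a correct prediction.

Because even a nucleophile mutant can complement when induced, I'll order the deciding plates without arabinose: M9, 0.2% glycerol, 0.05% vitamin-free Casamino acids, antibiotic and 0.1 U/mL avidin. Beforehand I'll check that the wild type grows on them and the vector doesn't. Each pair will also get a plate with 0.02% arabinose, and the worksheet will explain that growth on that plate alone fits the prediction.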